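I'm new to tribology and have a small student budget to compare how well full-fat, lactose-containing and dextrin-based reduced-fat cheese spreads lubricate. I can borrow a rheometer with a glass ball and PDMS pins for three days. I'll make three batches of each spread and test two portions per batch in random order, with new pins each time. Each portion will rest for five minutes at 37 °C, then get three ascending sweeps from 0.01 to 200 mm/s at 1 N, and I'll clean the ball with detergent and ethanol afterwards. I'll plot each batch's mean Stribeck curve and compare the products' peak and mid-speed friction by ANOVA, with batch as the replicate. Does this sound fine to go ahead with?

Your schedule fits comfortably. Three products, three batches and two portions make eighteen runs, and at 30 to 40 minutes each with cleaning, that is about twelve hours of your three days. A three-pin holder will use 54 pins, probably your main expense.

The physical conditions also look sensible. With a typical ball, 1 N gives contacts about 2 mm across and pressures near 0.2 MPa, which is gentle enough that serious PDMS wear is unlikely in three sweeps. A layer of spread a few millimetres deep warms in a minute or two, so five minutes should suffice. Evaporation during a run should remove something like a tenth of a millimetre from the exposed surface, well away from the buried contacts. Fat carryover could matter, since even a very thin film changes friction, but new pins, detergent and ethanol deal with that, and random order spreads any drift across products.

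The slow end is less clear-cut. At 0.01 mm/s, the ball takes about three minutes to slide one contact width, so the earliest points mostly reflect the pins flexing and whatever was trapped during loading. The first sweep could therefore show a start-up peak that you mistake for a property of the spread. Before preferring the later sweeps, though, ask whether they still measure the product you loaded. By then, a warm emulsion has been rubbed through a narrow contact at up to 200 mm/s. Its droplets may have merged and coated the surfaces with fat, and spreads with different fat contents and thickeners need not break down equally. Sweeps two and three could agree closely while both describe damaged material. I can't tell how far this will go, but the first sweep is the closest you have to intact spread.

Go ahead with the measurements, and use only each fresh portion's first sweep for the batch curves and the ANOVA of peak and mid-speed friction. Show the later sweeps separately as the response to shearing.

To deal with start-up, run a stable oil through the same protocol on fresh pins. If it shows a similar early peak or drift between sweeps, suspect the contact itself, and condition and clean the pins before loading any spread.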